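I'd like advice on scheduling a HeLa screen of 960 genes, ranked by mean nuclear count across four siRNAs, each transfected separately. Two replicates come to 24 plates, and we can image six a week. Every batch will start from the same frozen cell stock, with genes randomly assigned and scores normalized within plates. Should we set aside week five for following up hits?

Drift between weeks would worry most people, but your common stock and plate normalization already address it.

The timetable is long because you measure individually things that you'll only use collectively. Where agents converge on one target and stray in different directions, a cocktail can stand in for their average, probably because no single stray effect gets a full dose.

With siRNAs, those stray effects are off-target hits. You could spend three extra weeks separating them and reach follow-up with an equally uncertain list.

Pooling each gene's four can yield just as reproducible a ranking, and would cut your two replicates to six plates. Evidence from different labs points both ways, so schedule a pilot first: a subset in both formats, equally replicated, each correlated with averaged siRNAs from another source. If singles aren't clearly superior, run two independent transfections of pools, at 5 nM per siRNA, in the next imaging week. Follow-up can then begin as soon as you have new sequences for the leaders.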